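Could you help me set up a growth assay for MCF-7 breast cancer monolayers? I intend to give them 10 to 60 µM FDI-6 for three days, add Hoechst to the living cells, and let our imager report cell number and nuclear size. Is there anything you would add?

Yes. In 3D gels, about half of 786-O kidney cancer cells lack a Hoechst-visible nucleus after three days of 135 µM FDI-6. Whether that carries over to breast monolayers at your doses is unsettled, but it would exaggerate growth inhibition.

On day three, overlay Hoechst, the live-cell stain calcein-AM and transmitted light for about 100 cells each from top-dose and vehicle wells. If only treated cells lack nuclei, try counting bodies, verify against blinded manual counts, and report undetectable and fragmented fractions with nuclear size. If nearly every cell shows one nucleus, keep your imager's counts.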